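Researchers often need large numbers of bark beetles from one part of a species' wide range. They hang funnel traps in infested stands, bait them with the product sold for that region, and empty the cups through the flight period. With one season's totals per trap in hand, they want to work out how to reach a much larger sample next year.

The usual approach is to buy more of the same lure, which assumes that a regional label guarantees a match to local beetles. It does not.

Write expected catch as μ = A × r, where A is nearby abundance and r is capture probability with that lure. One lure cannot distinguish few beetles from weak attraction. Lures in the same block share A, so their catch ratio estimates r₁/r₂. Taking logarithms gives the Poisson model count ~ lure + (1 | block).

Since r depends on the signal local beetles use, measure what they emit and build candidates from it, both with and without the classic component. Randomize these and the commercial lure within about ten blocks, holding host terpenes constant. Check overdispersion, then apply a likelihood ratio test and Tukey contrasts.

Traps needed equal target/μ, so a fivefold gain saves four traps in five. For eastern spruce beetles, expect roughly four to ten times the Atlantic lure's catch from MCOL, seudenol and spruce terpenes without frontalin. Support is limited to New Brunswick, so repeat the comparison elsewhere.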